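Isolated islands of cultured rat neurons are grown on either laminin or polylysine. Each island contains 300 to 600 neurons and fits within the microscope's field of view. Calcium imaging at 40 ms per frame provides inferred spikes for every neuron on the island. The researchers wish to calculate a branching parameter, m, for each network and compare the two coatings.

Suppose total activity obeys E[A(t+1) | A(t)] = m·A(t) + h, with constant input h. Applying this k times makes the slope of A(t+k) on A(t) equal m^k. Independent measurement noise adds a prefactor, giving r_k = b·m^k.

Fitted m can fall spuriously when slow frames pool spikes from only a fixed subset of a network. Here every neuron is recorded, so that cause is absent and counts need no matching. Sum all cells, fit over common lags spanning several decay times, check stationarity, and compare coatings using one m per island.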